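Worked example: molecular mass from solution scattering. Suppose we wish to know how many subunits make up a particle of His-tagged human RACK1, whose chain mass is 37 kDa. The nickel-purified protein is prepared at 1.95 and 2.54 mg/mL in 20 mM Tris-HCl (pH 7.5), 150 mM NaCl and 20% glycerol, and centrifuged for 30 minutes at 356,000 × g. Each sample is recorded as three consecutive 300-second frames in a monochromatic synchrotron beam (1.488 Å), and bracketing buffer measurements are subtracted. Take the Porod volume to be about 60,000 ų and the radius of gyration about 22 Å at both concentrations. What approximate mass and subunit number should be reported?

Let's start with the arithmetic. For a compact protein, the Porod volume in cubic ångströms is roughly 1.6 to 1.7 times the mass in daltons, so 60,000 gives us about 35 to 38 kDa. A uniform sphere of that volume has a radius of gyration near 19 Å, so 22 Å suits a somewhat flattened β-propeller with a flexible tag.

Now suppose our answer turned out wrong, although the buffers matched and the concentrations agreed. What could we have missed? The spin clears large aggregates beforehand, but it cannot help with anything that forms during fifteen minutes in the beam. Buffer measurements contain no protein to damage, and two similar concentrations could suffer similarly. Even the three frames could agree if the damage were complete early in the first.

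So how much damage would we need? Radicals mostly cross-link and aggregate proteins, which raises the apparent volume and radius. Our volume is already that of one chain. To be fooled about subunit number, we would need a dimer of roughly 120,000 ų to fall apart almost completely, early on and at both concentrations, leaving compact monomers and no appreciable aggregate. That is very unlikely, especially as 20% glycerol is an effective radical scavenger and Tris adds some protection. Ordinary progressive damage would show as rising low-angle intensity when we overlay the frames before averaging.

We might also wonder about glycerol lowering the contrast and making the background subtraction more delicate. The Porod volume needs neither absolute contrast nor concentration, though, and a rough uncertainty of 10 to 20% falls far short of the twofold error needed. The radius of gyration supports the same size.

We should report a mass of approximately 36 to 37 kDa and one subunit per particle. RACK1 is a monomer under these conditions.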